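Dear colleague,

A fission yeast cell can lose the tip of a chromosome and carry on dividing. After a nuclease cuts there, the broken DNA is trimmed back to a repeat and acquires a new end. Anyone judging that nuclease by how many cells it kills would reject an excellent enzyme.

A test that depends on an activity's aftermath is blind whenever the aftermath differs. Now consider your proposal.

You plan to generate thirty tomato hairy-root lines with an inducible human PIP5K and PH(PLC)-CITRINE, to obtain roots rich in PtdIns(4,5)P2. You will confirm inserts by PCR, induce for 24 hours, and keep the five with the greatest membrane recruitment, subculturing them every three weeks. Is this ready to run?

Your kinase is the nuclease, its lipid is the cut, and recruitment is the killing. Good lines could go into the bin. The yeast assay can be repaired by moving the cut, but we don't understand this sensor's failures well enough for an equivalent repair.

Please change the selection first. In Arabidopsis roots, PH(PLC) can remain cytosolic while a human PIP5K drives PtdIns(4,5)P2 far upward. I only suspect this in tomato, and measuring lipids will tell you. Analyse all thirty and a kinase-free control by ³²P labelling and thin-layer chromatography, with three induced and three mock replicates. Choose your five by increased PtdInsP2 and PtdInsP2/PtdInsP ratio. Then look for a PtdIns4P sensor leaving the plasma membrane, as additional support.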